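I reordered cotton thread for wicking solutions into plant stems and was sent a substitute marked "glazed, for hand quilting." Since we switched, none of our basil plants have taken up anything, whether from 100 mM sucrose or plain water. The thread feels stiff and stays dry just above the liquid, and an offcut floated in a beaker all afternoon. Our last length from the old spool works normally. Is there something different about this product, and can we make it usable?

Yes, glazed thread is coated with starch, wax or similar finishes and polished to resist abrasion and tangling. That coating keeps water out of the fibers, which explains the dry thread and floating offcut. Your old thread still working clears the plants and solutions.

You can probably strip it:

- Simmer loose coils for 20 to 30 minutes in water with about 10 g of sodium carbonate per liter and a few drops of dish detergent.
- Rinse thoroughly in hot water, then several changes of distilled water, since leftover detergent or alkali can injure the stem.
- Dry a piece and hang it beside the old thread with their ends in dyed water. The dye should climb a similar distance in 10 to 15 minutes.

If it still wicks poorly after a second wash, the finish may be a resistant resin or silicone, and I'd replace it. Ask for unglazed, unwaxed, soft finish 100% cotton of the same thickness, with no substitutions. Mercerized cotton is fine, and washed white cotton embroidery floss, split to match, is an easy local stopgap.

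Rethread the affected basil with prewetted wicks, or use fresh plants if timing matters, and count treatment as starting then. Use one thread batch across all groups, and save a piece of the old thread for checking future deliveries.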